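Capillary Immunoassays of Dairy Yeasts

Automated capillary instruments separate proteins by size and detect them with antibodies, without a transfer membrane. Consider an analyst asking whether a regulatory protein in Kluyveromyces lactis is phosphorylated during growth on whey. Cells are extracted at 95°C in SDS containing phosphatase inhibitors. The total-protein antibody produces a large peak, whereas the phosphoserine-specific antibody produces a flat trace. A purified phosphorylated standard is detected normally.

The flat trace cannot yet be interpreted. Hot SDS extraction can eliminate a phospho-specific signal, despite inhibitors, without eliminating the protein, and a standard that bypasses extraction misses this. Before enriching, divide one culture between hot SDS and cold glass-bead lysis with inhibitors. Assay the bead lysate with and without the kit's heating step, and compare phospho-to-total peak ratios. A specific peak found only after bead lysis shows that the negative depended on preparation. The effect is sparsely documented and most phosphoserines tolerate boiling, so each site needs its own check.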